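An inhibitor that works with several partner drugs can give a false negative with another, even when those drugs act on the same pathway. In a clinical isolate of *Candida albicans*, the protein kinase C (Pkc1) inhibitors cercosporamide and staurosporine both enhance growth inhibition by fluconazole and fenpropimorph, which block ergosterol synthesis. With terbinafine, which also blocks ergosterol synthesis, only staurosporine does. Deleting *PKC1* makes laboratory strains hypersensitive to terbinafine, and restoring the gene restores tolerance. The usual approach of trusting the more selective inhibitor, here cercosporamide, therefore risks wrongly dismissing Pkc1's role.

1. **Use staurosporine to test Pkc1's role in terbinafine tolerance.** Conditions that work are 37.5 ng/mL staurosporine and 2 µg/mL terbinafine in YPD medium, with growth read as optical density at 600 nm after 48 hours at 30°C. Include an inhibitor-only control to separate toxicity from sensitization.

2. **Do not rule out Pkc1 because cercosporamide fails to enhance terbinafine.** Cercosporamide appears even to protect hypersensitive mutants from this drug. One possible reason for the failure is an inactivating interaction between the compounds, and another is an off-target effect on the cell, such as reduced terbinafine uptake. A positive control with a different antifungal excludes neither, because it shows only that the inhibitor is active with that partner.

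3. **Check an unfamiliar pairing before accepting a negative result.** On one plate, combine the partner drug with vehicle, cercosporamide or staurosporine, using doses at which each compound alone leaves most growth intact, and normalize each to its antifungal-free control. If only one inhibitor enhances the drug, do not dismiss Pkc1, although this comparison alone cannot show which inhibitor is misleading.

4. **Use genetics for firm attribution.** Staurosporine inhibits many kinases, so enhancement supports a role for Pkc1 in your isolate without proving it.

The disagreement between the inhibitors is known for one isolate in YPD, with 100 µg/mL cercosporamide and the conditions above. Whether it extends to other isolates, doses, media or drug pairs isn't established. Cercosporamide remains a sound choice under these conditions with fluconazole, fenpropimorph or the cell wall drug micafungin. With terbinafine, start with staurosporine.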